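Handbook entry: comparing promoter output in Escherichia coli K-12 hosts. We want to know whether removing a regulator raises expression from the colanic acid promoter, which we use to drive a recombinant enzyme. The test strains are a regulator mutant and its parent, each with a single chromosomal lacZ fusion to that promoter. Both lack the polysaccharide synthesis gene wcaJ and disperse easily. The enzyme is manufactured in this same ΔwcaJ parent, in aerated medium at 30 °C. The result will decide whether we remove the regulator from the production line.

Compare the two existing strains directly. A shared polysaccharide deletion can mislead when it stands in for cells that make matrix, because the regulator's effect may differ between the backgrounds. Here the production host itself lacks wcaJ. Any interaction with that deletion will also operate in manufacturing and belongs in the answer, so no matrix-intact pair is needed.

1. **Confirm both genotypes and the reporter.** The strains should differ only at the regulator, so that a change in activity can be assigned to it.
2. **Start several cultures of each from separate colonies.** Independent cultures capture biological variation, which repeated readings of one tube cannot.
3. **Use the production medium at 30 °C, with comparable aeration.** Regulatory effects can depend on growth conditions. Sample both strains at the growth stage used for harvest.
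4. **Mix each sample and read its OD600.** Use that same suspension for the assay, so that the biomass figure describes the cells tested. Smooth suspensions need no special dispersal.
5. **Permeabilise the cells, add ONPG and time the reaction.** Stop it while colour is still developing linearly, then read OD420 and OD550. Include a blank without cells to account for reagent colour.
6. **Calculate activity.** Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). The OD550 term removes light scattering by debris.
7. **Report mutant divided by parent.** Calculate a confidence interval on log activities and convert it back to a ratio. Give the absolute difference as well, because a large fold increase from a very weak promoter may have little practical value.
8. **Make the decision from this ratio.** A value near one with a narrow interval gives no transcriptional reason to change hosts. A worthwhile increase justifies testing enzyme yield in the mutant.

Record the host genotype and growth conditions with the result, since it describes the ΔwcaJ production line under those conditions.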